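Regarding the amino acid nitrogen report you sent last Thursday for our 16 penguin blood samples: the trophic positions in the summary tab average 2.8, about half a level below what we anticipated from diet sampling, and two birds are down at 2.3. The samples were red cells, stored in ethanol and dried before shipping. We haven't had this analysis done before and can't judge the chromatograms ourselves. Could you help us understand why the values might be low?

The most likely explanation is the equation used to calculate trophic position, and your diet estimate may well be right. The standard version assumes that glutamic acid becomes enriched by 7.6‰ relative to phenylalanine at each feeding step. In penguins, the figure is only about 3.5‰.

If the summary tab uses 7.6‰ throughout, the better calculation is TP = 2 + (Glu − Phe − 3.4 − 3.5)/7.6, where Glu and Phe are the two δ15N values. That would raise your average to about 3.3 and the two low birds to about 2.8. The penguin figure applies to feathers, so for red cells it is worth also reporting results with 3 and 4.5‰. No new sample is needed.

Some difference could also be real. Red cells reflect several weeks of feeding, while diet samples capture recent meals, often intended for chicks. Birds eating mostly krill should sit near 3 or a little above. Ethanol storage is unlikely to account for the gap.

We will confirm which constants were used and review the standards and chromatograms, particularly for the two low birds, since a compound overlapping phenylalanine can distort the result. If those peaks are doubtful, those two should be rerun. Please send the species, sampling dates and breeding stages, and keep any prey samples, as analysing a few would let us check the penguin factor directly.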